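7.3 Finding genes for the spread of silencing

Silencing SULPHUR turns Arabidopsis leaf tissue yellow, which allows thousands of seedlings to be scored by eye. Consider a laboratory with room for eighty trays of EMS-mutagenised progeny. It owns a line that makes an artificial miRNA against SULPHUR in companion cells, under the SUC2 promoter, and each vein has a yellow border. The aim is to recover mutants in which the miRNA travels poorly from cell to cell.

The most consequential choice is the promoter, because it fixes which cell boundary is tested. Companion cells pass RNA into the phloem, largely through primary plasmodesmata, and it unloads in young leaves. Yellow borders can therefore persist in a plant with defective secondary plasmodesmata.

Build the reporter with ATML1 instead. RNA made in the nearly colourless epidermis must cross secondary plasmodesmata before it can bleach the mesophyll. Mutagenise a fertile, single-locus line with pale blades and green veins. In the M2, collect seedlings that have partly regreened across the blade, and compare their chlorotic fraction of rosette area with the parent's. Complete suppression is unlikely.

Good candidates load AGO1 normally and ideally retain silencing within the epidermis. Some also contain less miRNA. Before rejecting these, divide mesophyll abundance by epidermal abundance, since a value below the parent's suggests a transport defect.

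Few mutants support this design, and its hit rate is unknown. Hits may also affect general trafficking, which a dye movement assay can reveal.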